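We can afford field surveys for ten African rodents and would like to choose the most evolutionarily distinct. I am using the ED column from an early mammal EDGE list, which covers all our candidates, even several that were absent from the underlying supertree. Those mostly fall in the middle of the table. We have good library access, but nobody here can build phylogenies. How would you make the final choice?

Most people would sort the column and take ten, but that could discard your best candidates. Early mammal lists scored missing species by sharing out their relatives' existing ED, which can leave values roughly a third to a half too low. A middling imputed score is therefore weak grounds for rejection.

Ideally you would recalculate on complete dated trees. Since you cannot, rank only the tree-derived scores and treat the tenth as a provisional cutoff. Put every imputed rodent on a second sheet, however low its value.

For each, search the literature for a dated split from its closest living relative. A species' terminal branch counts wholly towards its ED, so a split older than the cutoff supports admission. A younger split does not by itself justify exclusion, because deeper branches also contribute. Update the cutoff as species enter, and label those lacking evidence either way as unresolved.

This bias may not hold in every clade, and published findings are mixed. Check your imputed values against any newer tree-derived rodent scores you can find.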